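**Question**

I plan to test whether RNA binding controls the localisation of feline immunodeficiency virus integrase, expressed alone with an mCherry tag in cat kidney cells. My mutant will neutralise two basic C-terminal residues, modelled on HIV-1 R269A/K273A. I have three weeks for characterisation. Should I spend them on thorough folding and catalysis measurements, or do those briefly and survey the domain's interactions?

**Best answer**

You're borrowing a design from a relative and relying on it to remove just one activity. Residues often serve several partners, so the activity you targeted can be blamed for other losses. A swap that makes the fly receptor Robo1 uncleavable leaves Robo3 cleavable in cultured cells, while destroying its binding to a partner that increases its surface level.

Your possible extra casualty is binding to INI1/SMARCB1. Losing that nuclear partner might shift localisation and look like an RNA effect. In HIV-1, the two share C-terminal residues, and R269A/K273A and K264A/K266A impair both comparably, unnoticed by folding, catalysis or LEDGF controls. For the feline protein, this needs testing.

Take your second option, starting with INI1. Establish whether wild type binds the cat equivalent of human residues 183–304. If so, compare the mutant's INI1 and RNA binding below saturation, at about 100 mM NaCl, and confirm by full-length co-immunoprecipitation. If both drop, don't attribute altered localisation to RNA alone.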